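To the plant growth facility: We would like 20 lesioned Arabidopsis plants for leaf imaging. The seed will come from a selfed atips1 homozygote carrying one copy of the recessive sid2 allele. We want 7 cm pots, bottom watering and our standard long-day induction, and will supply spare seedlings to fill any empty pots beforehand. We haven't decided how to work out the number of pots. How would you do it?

Germination is the usual concern with such orders, but your spares cover it.

What matters more is that the yield depends on how heterozygotes look, and they make up half the family. An allele that is recessive for one trait can be dominant for another, perhaps because a slight drop in a signal leaves it below the level needed for a response.

In your family, counting heterozygotes as lesioned would suggest about 27 pots, and you would get only about seven usable plants. Losing one SID2 copy is enough to keep atips1 clean, so expect just a quarter to form lesions.

We would choose N so that Np − 2√(Np(1−p)) reaches 20, with p = 0.25. Eighty plants give 20 only on average, so book 120 pots for about 97.5% confidence. Please add atips1 controls of the same age, and some known heterozygotes to confirm that they stay clean under our lamps.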